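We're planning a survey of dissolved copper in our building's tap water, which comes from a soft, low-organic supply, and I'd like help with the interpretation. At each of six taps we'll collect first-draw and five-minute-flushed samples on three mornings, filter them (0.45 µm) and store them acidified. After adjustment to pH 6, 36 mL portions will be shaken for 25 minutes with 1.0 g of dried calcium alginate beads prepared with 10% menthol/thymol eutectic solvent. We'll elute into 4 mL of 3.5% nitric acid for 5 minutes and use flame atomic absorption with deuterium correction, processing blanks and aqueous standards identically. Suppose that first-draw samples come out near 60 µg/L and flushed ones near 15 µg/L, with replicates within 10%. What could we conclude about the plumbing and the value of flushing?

Your calibration depends on the beads recovering the same fraction of copper from tap water as from standards. Incomplete uptake or a short elution cancels through identical processing, but competition from hardness ions or binding by organic matter would not. Soft, low-organic water offers little of either, and the beads bring plenty of their own calcium. Neutralising the preservative adds salt, so give the standards the same acidification. To erase a fourfold contrast, recovery would have to differ fourfold between two samples of the same supply, which is implausible.

Sensitivity also looks adequate. The nominal ninefold enrichment gives up to about 135 and 540 µg/L in the eluates, both workable by flame absorption.

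You could conclude that water picks up copper while standing in the building's plumbing, most likely from copper pipe or brass fittings, and that five minutes of flushing lowers dissolved copper by about 75%. The remaining 15 µg/L could come from the supply or from pickup during flow. Both levels are far below the 1,300 µg/L US action level and the 2,000 µg/L WHO guideline, so flushing works but is unnecessary for dissolved copper at these taps. The survey says nothing about particulate copper or lead.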